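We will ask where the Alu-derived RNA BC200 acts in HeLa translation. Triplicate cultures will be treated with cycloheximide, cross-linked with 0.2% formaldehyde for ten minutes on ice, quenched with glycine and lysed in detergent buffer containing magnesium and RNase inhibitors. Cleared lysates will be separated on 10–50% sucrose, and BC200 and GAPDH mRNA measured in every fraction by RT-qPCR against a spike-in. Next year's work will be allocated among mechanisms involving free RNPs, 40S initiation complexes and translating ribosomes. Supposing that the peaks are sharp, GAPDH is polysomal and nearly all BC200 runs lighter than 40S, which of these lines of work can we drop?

I need to know whether BC200's position in the gradient preserves its position in the cell. Sharp peaks and polysomal GAPDH argue against general degradation, ribosome run-off or poor separation. The spike-in handles unequal recovery among fractions, so I have little reason to doubt that BC200 really is near the top when the fractions are collected.

Could it have started elsewhere? Cycloheximide holds elongating ribosomes on mRNA, but does not secure a regulatory RNP to them or stabilise scanning complexes. That job falls to the formaldehyde, and 0.2% for ten minutes on ice is mild fixation. It may retain some initiation complexes, but I have no measure of how well it captures BC200, which could be attached indirectly through proteins such as SRP9/14 or PABP.

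Anything left uncrosslinked is diluted at lysis and then spun for hours. As ribosomes move away from released BC200, rebinding becomes unlikely. A 200-nucleotide RNA with a few proteins would remain well above the 40S peak in the tube, and release during lysis would give a sharp peak, just like a particle that had always been free. GAPDH cannot distinguish these cases, because its polysomes survive with cycloheximide and magnesium even if fixation achieves nothing. Triplicates would share the same loss.

Even with perfect capture, I would be measuring where most BC200 resides. A small fraction visiting initiation complexes or elongating ribosomes briefly could do the regulatory work, with the light pool serving as a reservoir. Equally, that pool could act directly by sequestering factors.

I would drop none of the three on this result, because the risk of discarding the true mechanism is substantial. Before allocating the year, I would run a formaldehyde titration, following BC200 alongside a labile initiation factor and an unrelated small RNA, to see whether better capture moves it specifically into the 40S or heavier fractions.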